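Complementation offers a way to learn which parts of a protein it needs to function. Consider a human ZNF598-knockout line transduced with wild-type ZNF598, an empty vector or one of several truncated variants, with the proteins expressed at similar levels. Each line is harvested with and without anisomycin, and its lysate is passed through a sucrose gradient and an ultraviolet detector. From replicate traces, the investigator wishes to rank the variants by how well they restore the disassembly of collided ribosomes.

A useful measure of rescue must distinguish the empty vector from the wild type. Halfmers seem a natural choice, but anisomycin elicits them in knockout cells, so even an inactive variant would appear to work. Normalising to the controls merely magnifies noise when those controls barely differ.

The informative response is a fall in polysomes accompanied by rises in 60S and 80S. The monosome peak counts even though splitting might be expected to yield only subunits.

Express each of these three areas as a share of all ribosomal absorbance, keeping halfmer shoulders apart. Subtract the same line's unstressed share to obtain Δ. Percentage rescue is then

100 × (Δvariant − Δempty)/(Δwild-type − Δempty).

Combine by averaging those regions where the controls differ well beyond experimental scatter, and estimate error from independent cultures. Compare the unstressed traces as well, since poor ribosome loading could resemble failed rescue.

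This pattern has been established only narrowly, and its use for complementation needs checking. Before ranking variants, confirm that wild-type ZNF598 restores all three changes.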